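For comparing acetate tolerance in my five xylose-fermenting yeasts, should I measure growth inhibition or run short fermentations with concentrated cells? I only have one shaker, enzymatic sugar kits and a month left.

Run short fermentations with concentrated cells, assuming you ultimately care about fermenting xylose in acetate. Growth and fermentation tolerance can rank strains differently, and xylose consumption is both particularly sensitive to acetate and measurable with your kits.

Grow each strain separately on glucose and on xylose, because the rankings may differ. Glucose-grown cells must switch on xylose metabolism under acid stress, a step that xylose-grown cells skip. Harvest at the same growth stage while sugar remains, wash, and promptly resuspend at about 5 g/L dry weight. Calibrate OD against dry weight for each strain. Use 20 mL in 50 mL flasks with your usual nutrients, 30 to 40 g/L xylose and 0 or 6 g/L acetic acid, at 30 °C and about 120 to 150 rpm. That makes 20 flasks per run. Add 3 g/L flasks if space and kits allow. Keep fill volumes and closures identical, because oxygen strongly affects xylose use.

Control pH carefully, since the undissociated acid does most of the damage. Use your process pH, or 5.0 with 50 mM citrate, adjust it after adding the acid, and check it again at the end. A strain that consumes acetate raises the pH and can look more tolerant than it is.

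Sample at about 0, 3, 6, 10 and 24 hours, spin promptly and freeze the supernatants. Calculate xylose consumed per gram of cells per hour from time zero, so lag counts, to a common time before any flask runs out. Report both the absolute rate and the percentage of each strain's acetate-free control, so a slow but unaffected strain doesn't win by default. Rank strains separately for each preculture. Favor the glucose-grown ranking if glucose is consumed first in your process, and the xylose-grown one if induced cells enter low-glucose liquor.

Spend week one on a pilot, adjusting the acetate or lowering the cell density if nothing separates. Do three independent runs over the next two weeks and keep the last for repeats. Those runs need about 300 assays, so check your kit supply and scale down to microplates if you can. Sugar consumption doesn't prove ethanol production, so save the final samples for an ethanol assay.

Growth inhibition is the better choice if your process starts from a small inoculum. In that case, use the same media, inoculate at OD 0.1 and compare lag and growth rate over 72 hours.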